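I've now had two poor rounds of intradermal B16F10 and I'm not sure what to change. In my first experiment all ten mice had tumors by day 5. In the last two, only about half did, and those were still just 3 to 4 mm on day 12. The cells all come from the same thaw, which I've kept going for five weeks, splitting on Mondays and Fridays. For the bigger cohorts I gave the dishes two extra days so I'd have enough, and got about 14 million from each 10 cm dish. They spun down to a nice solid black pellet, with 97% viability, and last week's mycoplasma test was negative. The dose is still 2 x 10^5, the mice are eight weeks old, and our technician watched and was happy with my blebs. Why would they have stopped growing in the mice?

Most likely you're injecting overgrown cells, and the black pellet is a warning. Fourteen million from a 10 cm dish is over twice the roughly 6 million you'd get at 80% confluence. Crowded B16F10 turn dark and dendritic, probably shifting to a more differentiated, slower-growing state. Such cells still exclude trypan blue but establish poorly, and the two extra days coincide with your bad rounds.

The other candidate is drift over five weeks in culture, especially if they've been reaching confluence between Monday and Friday. Your dose, injections and negative mycoplasma test give little reason to look elsewhere.

Fix both by thawing an early vial and passaging three to five times, splitting every two to three days and always before 80% confluence. Seed about 5 x 10^5 per 10 cm dish two days before injection, feed the day before, and harvest at 50 to 70% confluence. Expect roughly 2 to 4 million per dish and a gray to white pellet. Check it at every spin, and replace a blackened culture whatever its viability. Color also varies with medium and subline, so use a sparse dish of the new thaw as your reference. For bigger cohorts, add dishes and prepare twice the cells you need. Keep them on ice, remix before each syringe and finish within an hour.

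Try five mice at the same dose first, looking for 2 to 4 mm tumors around day 4. To separate the causes, add five given your current culture grown subconfluent: if only those fail, it has drifted or not recovered from crowding. If both groups fail, check for a changed serum lot or mouse supplier and get fresh stock.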